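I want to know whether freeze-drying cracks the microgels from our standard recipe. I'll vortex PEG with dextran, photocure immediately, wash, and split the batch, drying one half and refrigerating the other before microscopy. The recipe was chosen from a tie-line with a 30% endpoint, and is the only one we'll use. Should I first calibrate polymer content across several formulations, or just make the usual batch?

Your recipe takes its label from a state of rest, though the particles form just after agitation, when compositions may still be displaced. With this method, pellet polymer content goes with overall PEG instead of the endpoint, probably because vortexing partly evens out the phases. That may well happen in your tube.

It misleads, however, only when a conclusion relies on the assumed concentration, as in ranking formulations. Your halves come from one cured batch, and represent exactly the material you care about. Whatever their polymer content, extra cracks in the dried half answer your question.

Make the usual batch, split it, and compare the cracked fractions after rehydration.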